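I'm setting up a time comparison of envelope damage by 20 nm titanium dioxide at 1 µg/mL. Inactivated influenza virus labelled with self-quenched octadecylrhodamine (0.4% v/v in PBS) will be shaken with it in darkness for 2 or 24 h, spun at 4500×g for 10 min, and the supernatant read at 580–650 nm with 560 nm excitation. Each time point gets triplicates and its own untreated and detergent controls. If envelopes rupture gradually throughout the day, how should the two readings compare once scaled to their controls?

Octadecylrhodamine brightens when envelope breakdown dilutes the crowded dye, so accumulating damage should raise the signal, provided the dye remains in the supernatant.

Titanium dioxide could bind labelled material and carry it into the pellet. At 1 µg/mL, however, 20 nm particles offer roughly 0.8 cm² of surface per millilitre, and less once aggregated. That could trim both readings, but reversing their order would require additional losses after two hours to outweigh all the later dequenching, which is unlikely with so little surface. Free virions and small fragments will barely sediment at 4500×g, while darkness prevents photocatalytic bleaching.

A day of shaking could also cause spontaneous dye release or loss to the tube walls. The time-matched controls largely account for this, unless the untreated signal climbs close to the detergent value.

The 24 h reading should therefore be higher than the 2 h reading when each is scaled as (sample − untreated)/(detergent − untreated). The early value should lie near zero and the later one further towards one. The ratio need not be twelvefold, because dequenching is not strictly proportional to the number of ruptured envelopes.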